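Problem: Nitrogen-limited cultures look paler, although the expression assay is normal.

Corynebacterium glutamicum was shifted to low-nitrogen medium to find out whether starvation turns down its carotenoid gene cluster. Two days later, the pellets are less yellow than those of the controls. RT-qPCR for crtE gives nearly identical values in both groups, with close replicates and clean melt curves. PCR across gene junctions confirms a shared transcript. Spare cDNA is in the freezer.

Possible cause: Other genes in the cluster may have responded. Co-transcribed genes can fall, rise or stay level under one stress, potentially through internal promoters, premature termination or unequal RNA decay. Junction products exclude none of these, and close replicates show only precision. So far, your result applies to crtE alone.

Remedy: The second step matters most, and you can start it with the spare cDNA.

1. List all the cluster's genes and their roles, including any in transport or regulation.
2. Design an amplicon within each gene, or obtain per-gene RNA-seq counts. If you must economize, cover each role and transcription unit, include several synthesis genes, and limit your claims to match.
3. Sample replicate starved and control cultures at the same hour daily, through onset and ideally refeeding. Genes may respond on different days.
4. Measure carotenoid per cell and a stress indicator, such as protein per cell, in those samples. Physiology may trail RNA by about a day.
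5. With efficiencies near 100%, calculate ΔCq = target Cq − mean reference Cq, then log2 fold change = control ΔCq − starved ΔCq. Plot each gene over time with confidence intervals, without averaging genes.
6. Fit ΔCq against gene, treatment, time and their interactions, with random effects for culture and RNA sample. Interactions containing both gene and treatment indicate disagreement. One significant gene beside a nonsignificant one does not establish it.
7. Check whether starvation shifts the Cq difference between two apparently disagreeing genes, which cancels reference error. Confirm surprises with a second amplicon.

Reporting: Claim a cluster-wide response only if the genes agree. Otherwise, describe each and note which follow the pigment. "No effect" requires every gene's interval to exclude a meaningful change. Evidence on how often genes diverge is thin, so crtE may yet prove an adequate marker for this strain and stress.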